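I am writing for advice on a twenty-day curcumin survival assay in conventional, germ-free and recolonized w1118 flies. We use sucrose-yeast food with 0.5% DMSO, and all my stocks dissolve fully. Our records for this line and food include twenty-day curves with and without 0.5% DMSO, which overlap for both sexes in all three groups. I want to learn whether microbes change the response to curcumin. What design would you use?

Most people would start by keeping the established solvent level, and here that is the right choice.

It goes wrong when tolerance is known only for conventional flies. DMSO at 2.5% can kill germ-free adults on its own, and a solvent-free control cannot repair the resulting curves. In that position, you would start around 0.25% and test the vehicle in each microbial condition, recolonized flies included. Your records already cover that test for the same line, diet and duration, so you need neither a reduction nor another pilot.

Stay at 0.5%. Make each stock at 200 times its final dose, and add 500 µL per 100 mL of food so that every dose carries equal solvent. Run the three groups side by side, each with its routine vehicle and solvent-free vials, and count males and females separately through day twenty.

After the normal check of controls, estimate curcumin's effect relative to the vehicle within each group. Comparing those effects will tell you whether microbes change the response.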